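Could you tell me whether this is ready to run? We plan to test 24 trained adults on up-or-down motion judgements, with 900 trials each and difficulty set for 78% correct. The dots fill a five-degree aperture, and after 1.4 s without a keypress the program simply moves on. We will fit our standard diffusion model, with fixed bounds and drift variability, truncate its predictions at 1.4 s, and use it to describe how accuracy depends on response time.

The data collection can go ahead, but the analysis assumes that a cutoff your participants know well does nothing except remove slow trials. People tend to adapt to a familiar limit, apparently by accepting weaker grounds for a choice the longer they have waited. Trials that your model leaves unfinished at 1.4 s may then turn up as late near-guesses. You would predict too many omissions and overstate the accuracy of the last responses, perhaps by 20 percentage points.

Even with no penalty for timing out, accuracy can slide gradually to about chance at the deadline while hardly any trials are missed. Not every lab finds this, so add a test before you start.

Count each person's omissions, fit a piecewise logistic curve to single-trial accuracy, and evaluate it at 1.4 s. Then compare your model with one that adds the same rising urgency signal to both accumulators, leaving the signal's offset and shape free and allowing drift variability in both models. Don't choose on BIC alone, because the few late trials barely affect the likelihood. Ask which model reproduces both the omission rate and the late accuracy.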